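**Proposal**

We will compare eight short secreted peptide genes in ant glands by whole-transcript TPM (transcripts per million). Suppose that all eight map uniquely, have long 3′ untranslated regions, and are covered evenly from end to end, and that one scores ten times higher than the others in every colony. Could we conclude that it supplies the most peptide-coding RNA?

**Review**

You infer one part from a total, which fails when other contributions swell it. Thus DNA freed from protein clumps in a gel assay can be mistaken for DNA released from specific binding. With peptide genes, disproportionately deep coverage of the untranslated region can give a scarce product a high TPM.

That error needs uneven coverage. Under your supposition, depth over the whole transcript matches depth over the coding sequence, however long the untranslated region is.

The conclusion would therefore stand. Rank by mean TPM as proposed, and report this gene as the largest source of peptide-coding RNA among the eight.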